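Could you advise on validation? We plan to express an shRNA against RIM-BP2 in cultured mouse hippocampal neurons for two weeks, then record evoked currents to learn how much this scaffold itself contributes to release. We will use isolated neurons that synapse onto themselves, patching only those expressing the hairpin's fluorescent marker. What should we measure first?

Most people would worry about input from untreated neurons, but your isolated, marked cells remove that problem. My concern is that one alteration is being taken to have one consequence. Parts of a system depend on each other, so unintended losses get charged to the intended one. A mutation that stops proofreading in an enzyme that loads transfer RNA can, for unknown reasons, also slow loading at a distant site.

If other release proteins dwindle during your two weeks, RIM-BP2 will look more important than it is. In fly motor neurons, silencing its counterpart Rbp roughly halves unc-13 mRNA and lowers cac and Rim. For mouse neurons this is only a suspicion, but target and off-target checks can't dismiss it.

Make Munc13-1, RIM1 and the presynaptic calcium channels primary qPCR readouts, against a non-targeting hairpin, with enough independent cultures to resolve a 30–50% fall. Confirm decreases by synaptic staining, and if any holds, report a combined perturbation.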